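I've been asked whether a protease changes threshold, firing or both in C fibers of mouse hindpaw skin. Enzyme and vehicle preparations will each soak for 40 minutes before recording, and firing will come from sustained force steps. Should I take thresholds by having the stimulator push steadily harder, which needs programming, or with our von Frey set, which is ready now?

Rundown is the obvious worry, but equal soaking times put both groups on the same footing.

More important is that one option offers only a short ladder of values. Anything that moves between two rungs appears to stand still, so the method leans toward "no difference". With filaments at 4 and 6.8 mN, a threshold could climb by half and keep its score. My force steps might meanwhile show fewer spikes, and I'd call the enzyme selective for suprathreshold firing on the strength of a tie that proves no such thing.

I'll do the programming. A continuous ramp is probably more sensitive, though that rests on indirect evidence. With force feedback on and the probe at the most sensitive spot, I'll pilot 0 to 100 mN over 10 seconds, then hold rate and tip constant. Threshold will be the measured force at the first evoked spike, and I'll write "preserved" only if the confidence interval rules out a meaningful shift.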